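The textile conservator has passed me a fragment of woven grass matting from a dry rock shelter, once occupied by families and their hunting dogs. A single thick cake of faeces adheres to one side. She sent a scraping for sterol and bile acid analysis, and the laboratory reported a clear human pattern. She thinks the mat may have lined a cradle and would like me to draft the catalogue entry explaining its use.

A dog could have soiled this mat too. Faeces can look human chemically yet hold mostly dog DNA, though nobody knows how often, so I cannot rest a cradle on that scraping.

I will ask to shotgun sequence about 0.25 g from inside the cake, then compare dog and human reads, checking for ancient damage and running blanks and shelter sediment alongside. Authentic, predominantly human DNA would support human soiling. If dog dominates, my entry will state the conflict and say "possibly canine." Until then, it reads "human-like lipid profile, producer unconfirmed."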